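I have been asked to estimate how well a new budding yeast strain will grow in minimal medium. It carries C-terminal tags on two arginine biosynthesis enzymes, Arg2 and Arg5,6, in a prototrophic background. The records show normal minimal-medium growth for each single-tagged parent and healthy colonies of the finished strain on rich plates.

Copying the parents' numbers would promise a full culture where I may get almost nothing. Together, these tags can cause arginine auxotrophy, even though cleavage of Arg5,6 should leave Arg2's partner, the kinase, untagged. Known contacts cannot clear a pair, and the failing pair can change with genotype.

I will assume an arginine requirement, but the evidence comes from one background, so I will check. I'll spot washed untagged, single-tagged and double-tagged cells on minimal plates with and without 1 mM arginine. If only the double fails and arginine rescues it, we need different tagging.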